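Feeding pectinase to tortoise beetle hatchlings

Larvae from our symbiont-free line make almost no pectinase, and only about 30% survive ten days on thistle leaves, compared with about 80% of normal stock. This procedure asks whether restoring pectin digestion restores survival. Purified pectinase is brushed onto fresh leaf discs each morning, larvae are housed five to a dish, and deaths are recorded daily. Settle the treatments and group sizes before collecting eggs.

The enzyme is a protein, and it lies on the outside of a leaf whose own protein is shut behind walls these larvae can barely open. Even a dose that is trivial beside total leaf protein can therefore feed them, whether or not it is active.

1. Prepare vehicle, active enzyme, boiled enzyme and serum albumin, using the same wetting agent and equal protein masses. Albumin reveals what protein alone does. Add a galacturonic acid group to test whether the breakdown product is nourishing.

2. Expect boiled enzyme and albumin to give intermediate survival. Pilot both, because the evidence for this effect is narrow and its size may differ on thistle. Failing that, assume the midpoint, 55%.

3. Size groups for the smallest gap that matters. For survival proportions p₁ and p₂, 80% power and two-sided α = 0.05, use n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)². Planning for 30% against 80% suggests only 12 larvae per group, but 30% against 55% needs 58. Try neighbouring values too, since 30% against 45% needs about 160.

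4. Multiply by 1 + (m−1)ρ, because dishmates tend to share a fate. With m = 5 larvae and an assumed correlation ρ of 0.1, the 58 larvae become 17 dishes per treatment.

5. Assay the boiled stock to confirm that it is inactive. Check that the active stock works in the wetting agent and in the gut, so that failed delivery cannot pass for a negative result.

6. Fit a Cox model that accounts for dish. Report active versus boiled enzyme as the catalytic benefit, and albumin versus vehicle as the protein benefit. Active versus vehicle combines the two.

7. If boiled enzyme beats albumin, look for residual activity or contaminants. If protein helps and galacturonic acid does not, the enzyme probably acts by releasing cell contents.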